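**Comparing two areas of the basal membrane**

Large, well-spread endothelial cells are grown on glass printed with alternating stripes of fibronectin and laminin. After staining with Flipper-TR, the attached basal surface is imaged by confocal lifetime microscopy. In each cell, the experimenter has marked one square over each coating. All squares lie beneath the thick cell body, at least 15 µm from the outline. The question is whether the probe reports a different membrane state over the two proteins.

A simple difference between regions becomes misleading when one of them includes the cell margin. On glass, the outer 1–2 µm shows raised lifetime whether or not it protrudes, apparently because the section also captures unadhered membrane, which reads about 0.25 ns higher. Measurements involving the margin must therefore exclude this band or use a reference edge that shares it.

Here, both squares are at least 15 µm inside the outline, and the thick cell body keeps the upper membrane out of the section. Both sample adhered membrane, so the ordinary comparison is appropriate and needs no edge correction.

Estimate the lifetime in each square with identical fitting settings, and calculate Δτ = τ(fibronectin) − τ(laminin) for every cell. Pairing in this way removes differences in baseline between cells. Average the differences within each independent preparation, and report the overall mean with a confidence interval across preparations. A positive value is generally consistent with higher tension over fibronectin, although the probe also responds to lipid composition.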